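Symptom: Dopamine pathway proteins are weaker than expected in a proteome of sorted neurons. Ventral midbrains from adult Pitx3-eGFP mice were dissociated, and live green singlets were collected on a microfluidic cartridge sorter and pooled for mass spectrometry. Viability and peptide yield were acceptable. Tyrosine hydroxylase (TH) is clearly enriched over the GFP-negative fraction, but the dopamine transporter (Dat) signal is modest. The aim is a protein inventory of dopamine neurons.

Likely cause: Pitx3-eGFP also marks Dat-low neurons, about half of which are not dopaminergic. Adult isolation can raise Dat-low cells from roughly a tenth of labelled cells to over half, while TH enrichment still looks convincing.

Remedy: Collect cells carrying both GFP and a Dat-Cre-driven red reporter, and report that this omits TH-positive, Dat-low subtypes. Score TH and Dat transcript (Slc6a3) cell by cell in a sorted aliquot, then compare with age-matched sections that include the midline. Evidence on the size of this shift is limited, so measure it on your own sorter.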